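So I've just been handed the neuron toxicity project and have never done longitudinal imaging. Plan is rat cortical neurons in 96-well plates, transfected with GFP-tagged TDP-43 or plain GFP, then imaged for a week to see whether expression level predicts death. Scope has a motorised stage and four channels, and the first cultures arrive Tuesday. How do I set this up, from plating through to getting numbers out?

Co-transfect a red cell fill, image the same fields daily, and relate each neuron's starting green intensity to when it dies. The red marker, such as mApple, matters because TDP-43 is mostly nuclear and you need an independent way to score death. Before Tuesday, coat imaging plates with poly-D-lysine, get endotoxin-free plasmids with matching promoters, and check that the stage finds the same fields after reloading a plate.

Plate about 50,000 cells per well in Neurobasal with B27 and GlutaMAX, using the inner 60 wells and filling the rest with PBS. At day 4 or 5, transfect with roughly 100 ng GFP construct, 50 ng red marker and 0.5 µl Lipofectamine 2000 per well. Save the conditioned medium, wash off the complexes after 30 to 60 minutes, and return it mixed 1:1 with fresh. A few percent efficiency is ideal for tracking. Treat the first plate as a pilot, trying 25, 50 and 100 ng made up with empty vector, with six wells per condition.

Start imaging 24 hours later, taking a red and green montage at 10x or 20x, ideally at 37 °C with CO2. Keep exposures low, fixed and unsaturated. Without an incubated stage, keep sessions to about 15 minutes. If many GFP controls die in the first few days, reduce the lipid or transfection time first, then the light.

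Align the time points in Fiji and record one row per neuron, with its well, culture, background-subtracted day 1 green intensity and time of death. Score death blind from red, as soma fragmentation or loss of fluorescence, and censor neurons that survive or leave the field. Hand-score the pilot before automating.

Aim for a few hundred neurons per construct in each of three independent cultures. Plot Kaplan-Meier curves by expression tertile, then fit a Cox model with log intensity, construct and their interaction, stratified by culture and clustered by well. The interaction tests whether expression predicts death more strongly for TDP-43 than for GFP alone.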